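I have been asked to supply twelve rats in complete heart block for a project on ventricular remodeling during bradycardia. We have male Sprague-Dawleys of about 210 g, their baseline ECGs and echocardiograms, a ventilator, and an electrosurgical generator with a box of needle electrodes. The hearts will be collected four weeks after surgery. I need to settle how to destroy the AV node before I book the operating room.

The node is buried, so those needles tempt me. But an energized needle sticks to myocardium and tears it coming out, often causing fatal bleeding. A surface burn reaches deep enough.

I'll polish a 3 cm wire, 0.8 mm wide, to a rounded end and secure it to the pencil with insulating tape. Width matters greatly, because a 2 mm tip usually touches the aorta and kills the rat.

With anesthesia, ventilation and analgesia in place, I'll enter the right third intercostal space and retract the auricle with a pointed swab. I'll rest the tip between the fat pad and aortic root, without piercing muscle or touching the aorta, and coagulate at 20 W for 5 seconds. If P waves still conduct after a minute, I'll repeat once.

Each rat needs two hours of close observation, then five-minute ECGs at one, two and four weeks. Results differ between labs, so I'll pilot this first, counting lasting block among all rats operated on. If any bleed, I'll check tip width, polish and aortic clearance.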